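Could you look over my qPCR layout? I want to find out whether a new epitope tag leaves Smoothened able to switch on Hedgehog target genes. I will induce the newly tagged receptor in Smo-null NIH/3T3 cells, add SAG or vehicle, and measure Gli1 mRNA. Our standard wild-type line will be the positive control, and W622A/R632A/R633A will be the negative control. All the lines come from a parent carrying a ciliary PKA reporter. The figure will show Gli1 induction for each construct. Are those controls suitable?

Gli1 mRNA accumulates when SAG activates a signaling-competent Smoothened, so your qPCR directly measures the outcome you care about. The triple mutant fails to induce Gli1 in this system.

It makes a poor negative control when the measurement is suppression of the ciliary PKA reporter, because it still lowers that signal. Your cells carry the reporter, but your figure concerns only transcription, so the mutant suits your purpose.

1. Induce all the constructs in parallel, and include the null parent as a baseline.
2. Treat each line with SAG or vehicle.
3. Normalize Gli1 to your usual reference gene, and divide the SAG value by the vehicle value for each line.
4. Compare the new construct with standard wild type, checking that their ciliary Smoothened levels match.

Labs differ in their results with this mutant, so confirm on the same plate that it stays uninduced while wild type responds. You need no reporter imaging. Keep your controls, and label the mutant as a negative control for Gli1 induction.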